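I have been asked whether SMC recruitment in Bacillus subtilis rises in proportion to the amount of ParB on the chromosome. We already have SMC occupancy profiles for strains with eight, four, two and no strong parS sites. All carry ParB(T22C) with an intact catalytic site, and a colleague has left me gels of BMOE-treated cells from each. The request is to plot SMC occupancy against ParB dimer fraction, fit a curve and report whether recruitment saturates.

My horizontal axis would be mostly noise. T22C reports a closed N-gate, and hydrolyzing ParB apparently sits largely open even within partition complexes, so I expect barely any dimer with all eight sites. E78Q would mislead me too, since it closes largely without parS. I need association measured directly. I will keep hydrolysis intact and run anti-ParB ChIP-qPCR relative to input at each site, its flanks and a distant locus, with the parS-free strain as baseline. For totals, I will integrate background-subtracted, spike-in-normalized ChIP-seq over whole enriched regions, then plot SMC against that relative occupancy.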